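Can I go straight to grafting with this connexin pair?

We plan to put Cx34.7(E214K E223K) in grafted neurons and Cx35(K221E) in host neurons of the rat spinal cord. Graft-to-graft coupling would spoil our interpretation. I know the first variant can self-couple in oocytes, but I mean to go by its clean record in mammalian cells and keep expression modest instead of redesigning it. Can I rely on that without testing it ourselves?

No. Keeping the pair is reasonable, since that variant shows no detectable self-coupling in HEK293FT cells or in indirect worm and mouse readouts. But nobody knows why oocytes differ, so modest expression in rat neurons is no guarantee.

Transfect separate HEK293FT populations with green- and far-red-tagged versions at several doses, through and above your intended expression. Co-plate them, confirm membrane localization, and use flow cytometry to find the percentage of labelled single cells carrying both colours. Include wild-type, partner and incompatible pairs, expecting about 1–3% from the last. If self-scores exceed background, lower expression is the first thing to try.

Confirm by dual patch clamp in Cx43/Cx45 double knockouts, with about ten pairs per condition and both Cx36 and untransfected controls. Label and choose pairs identically in all transfected groups.

In the rats, put each variant in both graft and host at your intended dose, and compare with untreated and intended-pair animals. If you can't do the cell work, rely on these groups. Go ahead at the tested dose if only the intended pair couples and changes the circuit.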